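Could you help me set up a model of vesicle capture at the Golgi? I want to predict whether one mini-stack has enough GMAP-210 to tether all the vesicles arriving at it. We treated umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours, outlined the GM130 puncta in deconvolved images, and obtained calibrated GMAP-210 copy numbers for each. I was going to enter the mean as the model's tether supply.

About half the Golgi puncta in nocodazole-treated endothelial cells appear to be stable pairs of mini-stacks. Your mean could therefore give the model roughly 1.5 times too many tethers, making an inadequate supply look sufficient.

Measure each punctum's length, L, and assign it n = max(1, round(L/0.6 μm)) stacks. For each cell, divide summed GMAP-210 copies by summed n, and use that as your supply.

Evidence from other labs is mixed, so measure your own paired fraction, check that pairs carry about double the signal, and verify pairing and unit length by electron microscopy.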